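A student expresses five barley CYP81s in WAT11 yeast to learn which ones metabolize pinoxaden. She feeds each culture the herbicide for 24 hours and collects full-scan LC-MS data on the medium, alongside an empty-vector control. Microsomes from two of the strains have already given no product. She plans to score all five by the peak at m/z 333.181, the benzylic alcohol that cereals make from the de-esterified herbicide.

**1. Which product should she look for first?**

She should expect the carboxylic acid. Starting from de-esterified pinoxaden ([M+H]+ 317.186), she should extract the acid at 347.160, then the aldehyde at 331.165 and alcohol at 333.181. A day of culture can leave no detectable alcohol, so her plan could reject active enzymes. Yeast reductases can turn aldehyde back into alcohol, but the effectively irreversible step to acid drains both.

**2. What would make an acid peak convincing?**

It may be small, but it must exceed the empty-vector background and be confirmed by fragmentation or a standard. It then supports an initial hydroxylation by the P450. Whether the P450 or the host performs the later steps is unsettled. Feeding the alcohol to empty-vector yeast tests whether the host can.

**3. When may she call an enzyme inactive toward pinoxaden?**

She needs negatives for all three products in both cultures and microsomes, because either assay can miss activity. Her two microsomal negatives may yet yield acid in cells. Turnover of tralkoxydim would show that an enzyme works, but would not validate a pinoxaden negative.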